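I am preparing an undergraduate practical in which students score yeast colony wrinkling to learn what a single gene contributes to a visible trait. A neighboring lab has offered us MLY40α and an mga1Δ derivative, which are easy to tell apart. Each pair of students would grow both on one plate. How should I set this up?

That pair would actually demonstrate a two-gene interaction. MLY40α carries a RIM15 stop mutation (1216G>T) that is barely visible alone but strongly enhances mga1Δ, as it does tpk2Δ. Even with the parent alongside, students would give MGA1 too much credit.

Confirm intact RIM15 in the partner strain MLY41a by sequencing, and delete MGA1 there, expecting little change. Add rim15Δ and the double mutant to show the interaction. Keep all four strains haploid and MATa, because MATα independently reduces wrinkling a little.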